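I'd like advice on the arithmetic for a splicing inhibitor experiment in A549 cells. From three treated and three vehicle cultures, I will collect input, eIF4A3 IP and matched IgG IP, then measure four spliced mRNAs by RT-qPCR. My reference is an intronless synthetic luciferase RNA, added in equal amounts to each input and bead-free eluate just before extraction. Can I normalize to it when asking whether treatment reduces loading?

Yes, you can. Intronless references cause trouble when they pass through the IP and are assumed to be unbound. Cellular RNAs of that class crosslink to human eIF4A3 above control, which can deflate target enrichment. Reports vary by laboratory, so such references need individual checks against a control IP. Your luciferase RNA enters after the beads are gone and has no opportunity to be enriched. It simply tracks losses in extraction and reverse transcription.

For each tube, calculate ΔCq = Cq_target − Cq_luciferase. With PCR efficiencies near 100%, percent input is 100 × f × 2^(ΔCq_input − ΔCq_IP), where f is the input volume divided by the lysate volume used per IP. Do this for both antibodies, and divide the eIF4A3 value by the IgG value to get enrichment. Use each culture's own input, because the inhibitor can change transcript abundance.

Report both recoveries, and compare treated with vehicle cultures for each of the four mRNAs. Go ahead with the luciferase normalization as planned.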